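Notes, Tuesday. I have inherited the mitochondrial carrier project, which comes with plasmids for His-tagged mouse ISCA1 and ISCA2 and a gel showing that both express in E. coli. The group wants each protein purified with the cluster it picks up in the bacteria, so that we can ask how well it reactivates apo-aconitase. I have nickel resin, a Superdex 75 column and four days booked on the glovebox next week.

My instinct is to put both in the box. That suits ISCA2, but ISCA1 can precipitate there, whereas in air it can keep a nearly full, transferable [2Fe–2S] cluster. The precipitation is unexplained and other labs' results are mixed, so I'll check my construct by splitting a pellet between bench and box with identical buffers.

I must compare UV-visible spectra before yields, since oxygen can change a cluster's type or ligands while leaving the protein loaded. Differing spectra send me to the box. Matching spectra let me choose by cluster yield, which is moles of soluble monomer × occupancy / 2, taking occupancy as the smaller of iron and sulfide per monomer. If only air works, I'll check cluster type by whole-cell Mössbauer on induced and uninduced ⁵⁷Fe-labeled cultures.

For bench ISCA1, I'll induce overnight at 20 °C, growing extra because it may yield severalfold less than ISCA2. Then I'll work cold.

1. I'll sonicate in 50 mM Tris-HCl pH 8, 50 mM NaCl, 0.1% Triton X-100, 5 mM DTT and 1 mM PMSF, then spin at 144,000 × g for 90 minutes.
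2. The supernatant gets DNase I and 10 mM MgCl₂ for 45 minutes, then another spin.
3. I'll load Ni-NTA equilibrated in lysis buffer lacking DTT and PMSF, and elute with 200 mM imidazole.
4. A portion goes over Superdex 75 in 100 mM Tris-HCl pH 7.5, 100 mM NaCl and 5 mM DTT, where I expect mostly dimer. Its cluster must survive this and a freeze–thaw before I commit the rest.
5. I'll look for 320 and 420 nm bands and nearly one iron and one sulfide per monomer. I won't strip the cluster, because apo-ISCA1 is unstable.

All transfer assays still belong in the box, with at least four irons per apo-aconitase and DTT to supply electrons for cluster fusion.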